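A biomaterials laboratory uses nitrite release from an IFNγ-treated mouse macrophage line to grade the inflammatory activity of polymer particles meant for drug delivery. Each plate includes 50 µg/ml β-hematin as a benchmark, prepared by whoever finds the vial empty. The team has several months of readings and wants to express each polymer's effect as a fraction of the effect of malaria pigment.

Use only benchmark lots with sharp diffraction peaks and uniform 0.8–1.0 µm crystals under scanning electron microscopy. Obtain them by acidifying stirred alkaline hemin dropwise with propionic acid over 20 minutes to about pH 4, then annealing without stirring at 70°C for 18 hours.

The reason follows from the score. Let B be nitrite with IFNγ alone, P the value with polymer added, and F the benchmark's fold increase. Then

score = (P − B) / [B(F − 1)].

Weighing fixes the mass but does not fix F. Parasite-sized crystals give F near 2, whereas the clumped nanocrystals from casual synthesis give F near 3. The denominator moves from B to 2B, halving an unchanged polymer's score. These values are known for just one mouse line, so measure F for surviving lots alongside a verified one.

Converting to a fraction of natural pigment requires its own F, measured at the benchmark's heme dose. Do not presume it is lower. On limited evidence, natural pigment can be stronger than acid-precipitated preparations whose size was never checked.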